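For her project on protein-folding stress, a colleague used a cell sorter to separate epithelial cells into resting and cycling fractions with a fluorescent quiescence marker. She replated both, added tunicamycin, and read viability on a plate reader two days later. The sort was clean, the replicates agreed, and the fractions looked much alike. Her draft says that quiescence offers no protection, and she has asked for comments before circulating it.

The experiment addresses whether the sorted state predicts viability, but it cannot exclude protection. Stress can push anywhere from a small minority to nearly all cycling cells into quiescence. If those cells survive as well as the resting fraction, the measured gap is only (1 − f) of the gap between resting and persistently cycling cells, where f is the proportion converting. A purer sort cannot help, because the change happens afterward.

I recommend repeating the work as follows.

1. Film cells with a CDK2 reporter about every 12 minutes, from 16–24 hours before dosing until 48 hours after. Record cytoplasmic-to-nuclear ratios in every descendant.

2. Assign each cell present at dosing, with its offspring, to an already quiescent, converting or persistently cycling class. This is the essential change.

3. Count conversion when daughters stay at or below 0.5 from three hours after anaphase, or when the ratio falls below 0.6 without division. Calibrate on untreated cells, and settle the rule for mismatched sisters in advance.

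4. Score nuclear condensation without division as death, ending a lineage when its last member dies. Show three Kaplan–Meier curves, the class shares at each dose, and the two-group result. Dividing lineages get extra chances to survive, so also try halving each cell's weight at division.

5. Discount reporter drops immediately before death. Since cells that die early never get to convert, also classify survivors at a fixed time after most conversions and compare deaths from then on.

6. Treat wild-type and p21-knockout cells with drug and vehicle. Knockouts lack spontaneous quiescence, so protection predicts a drug-specific loss of survival. That would be supportive rather than conclusive, since p21 does other things.

This approach rests on short observations of one cell line and says nothing about regrowth. If her films show little conversion, her original comparison is adequate.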